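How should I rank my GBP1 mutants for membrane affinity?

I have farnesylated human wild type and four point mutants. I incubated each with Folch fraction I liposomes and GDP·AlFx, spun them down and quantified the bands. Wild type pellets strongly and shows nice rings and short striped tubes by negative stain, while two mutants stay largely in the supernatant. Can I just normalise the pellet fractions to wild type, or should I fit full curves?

Switch to brain polar lipid extract and compare the mutants by FRET before ranking anything. On Folch, activated GBP1 mostly assembles away from the vesicles. Your rings and tubes are probably free discs and stacks, which sediment by themselves, so your ranking could simply reflect polymerisation. A spin and a grid without liposomes will help reveal that.

Don't try fixing it with charge, as neither 10% PS nor 10% PI(4,5)P2 restores binding. If you must keep Folch, include 25% cholesterol and run polar extract next to it.

Attach Alexa Fluor 488 near each protein's C-terminus and put 0.5% rhodamine-PE in the liposomes. With 495 nm excitation, subtract the emission from directly excited rhodamine, then take I590/(I590 + I520) before and after adding GDP·AlFx. Titrate each variant against 0.5 mg/ml lipid and compare the increases. Expect wild type to level off around 10 µM on polar extract, and confirm that its vesicles have a fringe roughly 28 nm thick.

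There isn't much evidence behind this lipid preference and other labs get mixed results, so try your batch with wild type first.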